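Observational conditioning measures how watching others receive tones and shocks helps a mouse learn the same fear. C57BL/6J observers housed alone from the day before freeze less in their own training than those kept with cagemates, for reasons still unknown.

Fat explants serve to measure hormone responses. Visceral fat from fed rats, collected at midday, lowers a lipase transcript when given angiotensin II, whereas fat from fasted donors does not, probably for lack of a relay protein. Both assays register events that precede them.

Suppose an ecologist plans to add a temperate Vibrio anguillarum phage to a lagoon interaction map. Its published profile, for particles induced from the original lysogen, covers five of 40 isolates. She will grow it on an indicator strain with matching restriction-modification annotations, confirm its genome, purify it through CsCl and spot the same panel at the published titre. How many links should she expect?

Here too the test is copied while the preceding conditions change, and their influence may linger. The producing cell stands where housing and feeding stood, though the mechanisms need not be related. Expecting five links could wrongly place a well-connected phage at the map's edge.

She should allow for a severalfold shift in either direction. Propagation host can make the difference between about 10% and 70% of a panel, and identical genomes, purification and matching defence annotations do not guarantee a repeat. She should prepare stocks on two permissive hosts, spot them beside lysogen-derived particles at equal titre in triplicate, and record links separately for each source, confirming them by dilution plating before calling them infections.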